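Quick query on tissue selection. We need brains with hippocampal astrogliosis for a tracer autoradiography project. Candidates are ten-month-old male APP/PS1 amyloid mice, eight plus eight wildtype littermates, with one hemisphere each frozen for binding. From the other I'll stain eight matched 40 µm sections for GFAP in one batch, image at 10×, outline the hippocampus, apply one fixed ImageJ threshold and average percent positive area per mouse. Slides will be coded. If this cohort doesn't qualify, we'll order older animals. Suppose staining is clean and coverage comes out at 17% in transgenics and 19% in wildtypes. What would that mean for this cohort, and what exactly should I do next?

By ten months, the commonly used APP/PS1 lines generally have hippocampal plaques with reactive astrocytes around them, so equal coverage would be surprising if it really meant no gliosis. One staining batch, matched sections and coded slides make processing differences or observer bias unlikely explanations. A two-point deficit with eight mice per group could easily be animal variation.

The astrocytes entering your stain are not starting from zero, however. Healthy hippocampal astrocytes already express plenty of GFAP, as the wildtype 19% would show. Reactive cells thicken their processes, make more GFAP and gather their processes around plaques, often with little increase in number. Through a 40 µm section at 10×, fine and thick processes overlap and blur together.

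Thresholding then discards intensity, since a moderately stained pixel and an intensely stained one count equally. Averaging across the hippocampus discards location, so reactive patches are diluted by the much larger territory between plaques. Clean staining and a fixed threshold prevent neither loss. You could therefore get these numbers from tissue containing just the focal gliosis you want. The cohort could also have mild pathology, and coverage alone cannot distinguish the two.

Older animals would face the same measurement problem, while using tracer binding to qualify the tissue would be circular. The missing information is still in the stained sections, where cell shape and its relation to plaques can be examined without touching the frozen hemispheres.

Treat the result as inconclusive and hold the order; I think this cohort probably has gliosis. Counterstain the existing sections for amyloid and, still coded, score astrocyte hypertrophy and clustering at 40× around hippocampal plaques, against plaque-free and matched wildtype fields. Qualify the brains on clear plaque-associated reactivity instead of percent area.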